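Why would the healthiest colony be the wrong one to pick? I've been reading about yeast editing plasmids that carry two copies of one promoter. Recombination between them probably discards editing machinery while sparing the selection marker, so unedited cells make the large colonies. What I take from this is that a medium can let the intended cells grow while letting escapees grow faster.

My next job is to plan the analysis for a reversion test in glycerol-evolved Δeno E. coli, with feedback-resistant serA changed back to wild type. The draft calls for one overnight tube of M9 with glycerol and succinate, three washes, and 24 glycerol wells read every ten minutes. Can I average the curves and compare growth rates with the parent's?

That tube resembles the yeast plate: everything can grow, but a cell relieved of its burden may leave more descendants. Here the burden is restored feedback inhibition, and the relief is any of many new serA mutations that reopen glycerol use. My equivalents of the large colonies would be mixed invisibly into the inoculum. Averaging flat wells with escaping ones would suggest slow growth, and I'd call a necessary allele merely helpful.

I can't pick by size in a liquid, so I need to remove the advantage. Glycerol in the preculture probably enriches suppressors, and for this strain xylose is a known way to hold off escape. I'll use 40 mM succinate and try 5 to 10 mM xylose, for the parent too. My 24 wells will come from eight independently grown colonies, with extra supplemented wells for viability. I'll record at least five days, plot every culture by itself, and sequence all of serA from any revertant that takes off.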